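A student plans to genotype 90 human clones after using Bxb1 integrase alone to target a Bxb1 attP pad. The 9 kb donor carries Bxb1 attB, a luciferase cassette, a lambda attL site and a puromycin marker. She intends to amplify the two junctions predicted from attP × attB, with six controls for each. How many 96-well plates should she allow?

The donor has two att sites, which raises the possibility of competing products, each needing its own reactions. With the lambda integrase IntC3, for example, a donor bearing lambda attB and attL tends to enter whole through attL, and an attB junction screen misses it.

Such competition requires an enzyme that recognises both sites. Bxb1 is a serine integrase with its own recognition sequences, and it does not act on lambda attL. With no lambda integrase present, that site is ordinary passenger DNA.

She should therefore open the map at Bxb1 attB as usual. Each junction takes 90 samples and six controls, so she needs two plates.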